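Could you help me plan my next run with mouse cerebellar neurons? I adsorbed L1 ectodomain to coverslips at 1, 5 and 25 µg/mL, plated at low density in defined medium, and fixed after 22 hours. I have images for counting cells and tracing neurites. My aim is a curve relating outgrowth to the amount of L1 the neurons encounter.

Most people would first widen the concentration range, but every coverslip would still offer the neurons a second substrate. Even a few cells without serum can attach and extend axons on glass within a day, apparently by laying down their own proteins. That can hide L1's contribution. Reports vary between labs, so plate on uncoated glass to see how much this matters for your neurons.

Your priority is to remove that background. Order hexagonal arrays of roughly 5 nm gold dots at 30, 55, 70, 85 and 140 nm spacing, and cover the exposed glass with polyethylene glycol (PEG) silane. Put a thiol-nitrilotriacetic acid linker on the gold and charge it with nickel. Use L1 with a His tag at its membrane-proximal end so that it faces outward, incubating at 1 µg/mL in PBS overnight at 4°C. Give five 15-minute washes before plating.

Proceed only if PEG without L1 remains essentially empty. Then plot attachment and length separately against 1.155 × 10⁶/d², the molecules per µm² for a spacing of d nanometers with one molecule per dot.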